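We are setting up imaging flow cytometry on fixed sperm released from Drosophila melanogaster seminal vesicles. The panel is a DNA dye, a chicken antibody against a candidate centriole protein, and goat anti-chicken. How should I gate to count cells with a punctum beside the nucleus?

Such puncta can arise from the secondary alone, because most goat and donkey IgGs bind the mature sperm's centriolar region. Gating cannot distinguish that from your target. Drop the goat antibody, and either conjugate your IgY directly or detect it with an anti-IgY alpaca VHH. These formats appear clean, though evidence is limited and comes from slides. Verify yours with dye- and concentration-matched nonimmune IgY, or VHH alone, at identical settings. Use mature sperm, since earlier stages can hide the problem. Once that control lacks puncta, set your gate against it.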